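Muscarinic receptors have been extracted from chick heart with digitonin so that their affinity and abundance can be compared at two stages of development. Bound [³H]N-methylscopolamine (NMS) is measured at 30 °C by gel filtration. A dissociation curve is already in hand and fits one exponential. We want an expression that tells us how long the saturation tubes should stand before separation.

Bound counts reflect both the filling of sites and any change in those sites. If filling is fast and affinity then relaxes slowly downward, two exponentials surround a final level P. Requiring B(0) = 0 gives the empirical form

B(t) = P + A·exp(−k_slow·t) − (P + A)·exp(−k_fast·t).

Past the peak, the fast term vanishes, leaving a fractional excess of (A/P)·exp(−k_slow·t). Keeping this below ε requires t > ln[A/(εP)]/k_slow. Dissociation need not reveal k_slow, so five half-lives can leave binding inflated.

Digitonin-solubilized M2 receptor from Sf9 cells behaves this way at 30 °C, apparently through redistribution of sites. NMS binding crests near 20 minutes and is level from 9 to 21 hours, so it needs about 15 hours rather than 3.

Chick extracts may differ. Sample below, near, and above Kd, frequently for an hour and then at 3, 6, 9, 15, and 21 hours. Fit any overshoot with P free. A steady, nonzero floor favors redistribution, while continuing loss suggests inactivation. Choose a time on every observed plateau, and confirm the endpoints against a separate saturation curve.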